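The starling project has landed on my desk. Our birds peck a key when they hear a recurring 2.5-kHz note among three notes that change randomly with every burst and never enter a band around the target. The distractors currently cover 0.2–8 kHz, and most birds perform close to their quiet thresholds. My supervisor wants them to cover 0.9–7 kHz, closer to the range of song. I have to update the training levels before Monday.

Three octaves around the target could make this a much harder task. Energy arithmetic gives only a few decibels, but the note may stop standing out. In humans, roughly 20 dB is a tentative allowance; for starlings and our smaller range change, I must check. I will leave that headroom and start above each bird's threshold for three distractors within a third of an octave of the target, keeping level and timing. Then I will interleave both ranges, watching whether my best birds fall back toward the rest.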